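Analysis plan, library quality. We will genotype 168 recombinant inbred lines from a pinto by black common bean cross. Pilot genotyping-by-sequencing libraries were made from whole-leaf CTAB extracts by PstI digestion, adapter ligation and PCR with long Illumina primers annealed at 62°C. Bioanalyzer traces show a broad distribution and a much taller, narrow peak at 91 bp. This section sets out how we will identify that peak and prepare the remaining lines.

We will treat the peak as a probable mitochondrial amplicon and change both extraction and PCR. Its size suggests primer dimer, but long primers apparently anneal partially to mitochondrial DNA, giving a product that needs no ligated adapters. Cleanup alone would leave it competing with the library during amplification.

Frozen, ground young leaf will be suspended in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to lyse organelles. After 10 minutes at 200 g, we will discard the supernatant and extract the nuclear pellet. PCR will comprise 95°C for 2 minutes, about 24 cycles of 95°C and 72°C for 20 seconds each, and 72°C for 5 minutes.

Success means a diminished peak and a preserved broad distribution, judged before gel selection at 200 to 500 bp.

Because the mechanism is inferred, we will also process water, lambda, nuclear, chloroplast, mitochondrial and total DNA under the pilot conditions. A product confined to the last two will support our assignment, whereas one in water or lambda will implicate reagents.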